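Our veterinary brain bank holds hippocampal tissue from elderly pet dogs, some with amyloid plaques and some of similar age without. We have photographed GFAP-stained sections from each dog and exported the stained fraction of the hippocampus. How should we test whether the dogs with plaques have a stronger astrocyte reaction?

Go back to the images for a second measurement, the area occupied by large GFAP clusters. If astrocytes bunch around deposits while others lose staining, the overall fraction can be lower in affected dogs despite a real local reaction.

Trace the hippocampus, dentate gyrus, cornu ammonis, and stratum lacunosum-moleculare at matched levels. Threshold all calibrated images identically, then filter those masks by size in Analyze Particles, without watershed or hole filling. A minimum of 1400 µm² is a starting point from 40 µm mouse sections at 10×. Adjust it on pilot slides until most single canine astrocytes disappear and clusters remain, then fix it.

For each dog and region, divide the summed stained area by the summed outline area and multiply by 100, both before and after filtering. Report these total and clustered coverages together, correcting for multiple comparisons.

Mouse findings are mixed, and dogs may behave differently, so inspect overlays and repeat with neighboring settings. Expect little from the filter if gliosis is diffuse, and use an amyloid co-stain to establish whether clusters surround plaques.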